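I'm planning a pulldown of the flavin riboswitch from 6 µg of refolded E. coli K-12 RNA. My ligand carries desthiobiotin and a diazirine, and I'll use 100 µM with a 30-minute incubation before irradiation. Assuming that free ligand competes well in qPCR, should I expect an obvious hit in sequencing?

You're letting a labelled molecule choose its partners, and a label can supply stickiness that the original lacks. An overproduced mutant kinase, for instance, can collect at ciliary tips with one fluorescent tag but not another, possibly because the first self-associates.

Your tag or linker probably clings weakly to many transcripts, and light makes that permanent. Expect reasonable riboswitch recovery over a raised background, which could look like no binding at all.

Preinstalled desthiobiotin can erase the sequencing hit even when competition succeeds. Use a small alkyne probe for crosslinking, then click on 0.1 mM desthiobiotin azide for an hour at 37 °C. Do so even with only 6 µg and a loss of about half. Compare triplicates with a matched ligand-free probe, and expect modest enrichment even then.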